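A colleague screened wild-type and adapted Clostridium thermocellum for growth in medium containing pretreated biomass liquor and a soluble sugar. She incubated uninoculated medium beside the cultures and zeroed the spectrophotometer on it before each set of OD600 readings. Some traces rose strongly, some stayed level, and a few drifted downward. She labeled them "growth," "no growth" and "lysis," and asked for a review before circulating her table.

Only the first label is supported. Her blank tracks color changes that happen without cells, but misses those that cells cause. Wild-type and adapted C. thermocellum alike can make poplar hydrolysate pale enough to give readings below zero. Each trace shows turbidity gained minus background absorbance lost, so a level one may conceal growth and a falling one need not reflect lysis.

For now, she should relabel both groups "no net OD600 increase; growth unresolved." She should then repeat them, with liquor-free controls, sampling from inoculation onward. Each sample should be read against water, spun down, and its clear supernatant read promptly under the same conditions. Subtracting the second reading from the first gives the cells' contribution, and a rise beyond replicate variation counts as growth. Every sample needs its own supernatant because strains may remove different amounts of color. Spinning the uninoculated medium too will expose precipitates.

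The size of the fading is poorly known, and her level cultures may truly have failed to grow. Cell counts would settle doubtful cases and check the subtraction in her liquor.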